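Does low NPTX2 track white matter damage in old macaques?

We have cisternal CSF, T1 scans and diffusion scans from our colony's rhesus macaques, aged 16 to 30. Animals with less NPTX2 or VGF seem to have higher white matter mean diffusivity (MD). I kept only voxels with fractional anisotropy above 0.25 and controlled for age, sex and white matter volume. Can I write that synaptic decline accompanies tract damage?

Best answer: Check the ventricles first. Large ones may dilute your proteins while adding fluid signal to white matter voxels, creating this slope despite both your threshold and your covariates.

Regress ventricular volume on intracranial volume, and add the standardized residual to each protein's model, region by region, keeping the same monkeys. Report both slopes with confidence intervals. A steady slope is independent of ventricular size. One that shrinks substantially cannot be separated from enlargement, though enlargement may itself reflect real degeneration. The supporting evidence is limited and comes from humans, so let your refit guide you.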